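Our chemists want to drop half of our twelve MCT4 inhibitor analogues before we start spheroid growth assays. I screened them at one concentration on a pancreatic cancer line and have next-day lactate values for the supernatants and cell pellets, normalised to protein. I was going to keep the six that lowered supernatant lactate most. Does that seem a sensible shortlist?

Rank the analogues by their effect on lactate permeability before discarding any. A good inhibitor may barely change overnight output, because lactate accumulates until it escapes through the remaining transporters. Meanwhile, a weak one that slightly acidifies the cytoplasm slows glycolysis and could top your list.

For each compound and vehicle:

1. Record intracellular pH (pHi) with a calibrated ratiometric dye, and flag even a 0.1-unit fall.
2. With compound always present, give 30 mM lactate for five minutes, then wash it away quickly.
3. Multiply the initial alkalinisation rate by intrinsic buffering capacity, determined separately. Divide by [H⁺]in × 30 mM × 10^(pHi − loading pH) to obtain permeability.
4. Compare permeability with the steady rate of secretion over about 16 hours in strongly buffered medium.

Advance those that lower permeability most without disturbing pHi. Unchanged secretion does not rule out an effect on growth.

Compensation is not seen in every lab or cell type, and it may fail near complete blockade. Repeat the comparison, and test tolerance to added L-lactate, in each line you use for spheroids.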